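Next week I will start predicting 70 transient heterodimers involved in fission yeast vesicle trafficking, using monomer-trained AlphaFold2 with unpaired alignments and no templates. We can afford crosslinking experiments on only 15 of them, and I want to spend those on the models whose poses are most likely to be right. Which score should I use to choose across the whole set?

Use interface energy, which separates near-native from wrong poses across such complexes better than pTM or interface pLDDT, two scores that roughly tie. Run Rosetta FastRelax with backbone and side chains constrained to their starting coordinates and ramping off, then calculate cross-interface binding energy with InterfaceAnalyzer and REF15. Labs' results differ, so check energy against both confidence scores and interface area by ROC AUC on 20–30 similar solved complexes, modelled the same way. Unless a simpler score clearly does as well, crosslink the 15 pairs with the most negative energies.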